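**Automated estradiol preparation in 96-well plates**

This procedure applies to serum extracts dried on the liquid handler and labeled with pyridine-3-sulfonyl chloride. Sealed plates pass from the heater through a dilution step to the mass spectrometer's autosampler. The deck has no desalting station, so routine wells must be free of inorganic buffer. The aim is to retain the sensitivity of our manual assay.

1. Dispense quinuclidine in acetonitrile, because it gives yields comparable to carbonate. The customary catalyst, 4-dimethylaminopyridine (DMAP), sacrifices over half the product here and about a third with dansyl chloride.
2. Provide enough free base for all HCl, including any in the reagent salt, because acid consumes it.
3. Try 60 °C for 15 minutes, then optimize, as these are dansylation conditions.
4. Compare absolute areas with matched carbonate wells, desalting both offline, because supporting evidence is limited.
5. Reconsider the base whenever the reagent changes, since DMAP does work with the activated aryl fluoride MPDNP-F.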